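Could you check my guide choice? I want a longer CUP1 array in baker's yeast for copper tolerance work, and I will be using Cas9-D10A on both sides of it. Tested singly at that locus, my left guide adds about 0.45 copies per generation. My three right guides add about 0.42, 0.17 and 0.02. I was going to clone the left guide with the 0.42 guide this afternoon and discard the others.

Make the 0.17 guide your first choice of partner, and keep the 0.02 guide as your second. Two strong nicks can deliver less than their summed rates or fail entirely, whereas a modest or almost silent nick can multiply a strong one's effect. You measured strength at the real locus, which is the ranking that matters. The evidence is limited and no ideal ratio is known, so run your left guide with each of the three, in triplicate for about three days. Keep the pair that gains the most copies per generation by qPCR.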